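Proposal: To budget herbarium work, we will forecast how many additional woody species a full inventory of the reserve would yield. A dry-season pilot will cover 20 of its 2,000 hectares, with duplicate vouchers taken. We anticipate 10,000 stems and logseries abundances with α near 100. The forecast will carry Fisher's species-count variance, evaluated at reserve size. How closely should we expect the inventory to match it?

Review: The error bar is calculated as though the whole had been examined, although the forecast rests on a small part. An uncertainty that takes no account of how much was observed leaves out both chance variation in the remainder and error in the fitted parameter, which projection magnifies.

Here the pilot covers 1% and predicts about 460 additional species. Fisher's variance levels off at α ln 2, suggesting a 95% margin of ±16. The budget would therefore allow far too little contingency.

At this sampling fraction, the real standard error is three to five times larger, even if the logseries holds. Please recompute it from the pilot's s species and n stems. Solve s = α ln(1 + n/α), set N = 100n, and obtain the total S = α ln(1 + N/α). With U = S − s, x = n/(n + α) and X = N/(N + α), use

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Your anticipated figures give a standard error near 32. Budget for roughly 400 to 520 additional species, conditional on the logseries holding across the reserve.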